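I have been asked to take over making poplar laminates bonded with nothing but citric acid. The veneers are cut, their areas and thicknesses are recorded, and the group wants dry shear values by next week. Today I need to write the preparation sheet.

My habit would be to treat everything that touches, but here that risks wholesale delamination. The essential instruction is therefore to leave one side of each bond line bare. I will give the opposite side 134 g/m² of 50% solution and pencil-mark it, since one flipped sheet could bring two coatings together. After six hours of drying at 60 °C, I will press at 180 °C through 1.5, 3.0, 1.5 and 0.5 MPa, allowing 5, 10, 2.5 and 2.5 minutes. These settings are not optimised, so I will check one panel first.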